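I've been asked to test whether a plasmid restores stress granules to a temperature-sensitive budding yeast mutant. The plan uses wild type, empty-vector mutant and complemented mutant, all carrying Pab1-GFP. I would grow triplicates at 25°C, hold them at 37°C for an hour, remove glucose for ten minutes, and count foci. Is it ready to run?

Nothing here goes untreated. Any impairment shared by every arm drops out of the comparison and leaves less difference to find. Malaria knockdowns have this trouble: parasites supposedly keeping a transport protein switched on can already transport poorly, possibly through incomplete expression, so switching it off seems harmless.

My heated wild type could be a similarly false normal. With all three strains near the floor, I would see neither defect nor rescue.

So it isn't ready, because an hour at 37°C can itself inhibit starvation granules. I'll pilot ten minutes in prewarmed 37°C medium, with fed and 25°C controls. If the allele stays active, I'll try an hour at 33°C. If wild-type foci are scarce, I'll cut the heat and leave starvation at ten minutes.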